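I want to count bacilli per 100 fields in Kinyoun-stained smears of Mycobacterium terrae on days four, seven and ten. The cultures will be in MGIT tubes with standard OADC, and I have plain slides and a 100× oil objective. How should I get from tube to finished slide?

Your number depends on material staying attached through successive liquids. When it lets go unnoticed, the shortfall gets blamed on the sample. Biosensors suffer from this too: some captured antibodies come off faster after binding their target, so binding appears lower than it is.

For you, bacilli shed during staining would look like poor growth, or none. Heat with albumin retains them badly, but adding UV-C makes the albumin already in your OADC an effective adhesive.

Spread 30–50 µL across a 1 cm circle, dry it fully, and heat at 65°C for 2 hours. Before staining, give the uncovered smear 10 minutes in a crosslinker at about 3.5 mW/cm², or at least 4 hours beneath a closed cabinet's germicidal lamp. Lamps vary, so check yours beforehand by counting exposed and paper-shielded slides.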